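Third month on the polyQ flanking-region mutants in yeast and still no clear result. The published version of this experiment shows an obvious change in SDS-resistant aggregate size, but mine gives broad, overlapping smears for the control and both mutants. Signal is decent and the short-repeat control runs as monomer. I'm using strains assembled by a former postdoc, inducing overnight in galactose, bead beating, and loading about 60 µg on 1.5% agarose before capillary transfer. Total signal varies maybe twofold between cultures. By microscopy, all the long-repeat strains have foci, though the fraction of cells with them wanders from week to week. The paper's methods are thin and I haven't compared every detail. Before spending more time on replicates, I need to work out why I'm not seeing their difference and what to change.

I'd first check that the inherited strains match the paper and each other, especially in [PIN+] status. PolyQ aggregation in yeast depends heavily on the Rnq1 prion and its variant, and a wandering fraction of cells with foci suggests that the cultures themselves vary. Your monomer control and decent signal suggest the gel basically works.

These are the likely causes, in order.

- The prion background may be mixed or different. Foci alone don't establish a uniform [PIN+] population. Test several colonies per strain for Rnq1 aggregation by pelleting or SDD-AGE, beside known positive and cured controls. If they differ, put all the constructs into one verified parent.
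- Overnight induction may hide the difference, because sizes can converge and toxicity selects for low expressers. Pregrow in raffinose, add 2% galactose at an OD600 of about 0.3, and sample at 3, 6 and 16 hours. Maintain stocks on glucose.
- The constructs may differ. Repeats change length, and the tag, proline-rich region and copy number all affect aggregation. Sequence the inserts, and use integrated copies if plasmid expression is uneven.
- The gel may be blurring a real shift. Try 15 and 30 µg of fresh lysate, cleared only gently, in 2% SDS at room temperature for about ten minutes. A hard spin removes the largest aggregates. Run slowly in the cold, and compare lane profiles normalized to their own area.

Email the authors today for their strains, plasmids and full protocol, and list every known difference from yours. Meanwhile, do the Rnq1 check and sequencing, then one time course with three verified clones per construct, scoring foci and total protein from the same cultures.

Their strains run beside yours will be the deciding test. If theirs separate, the cause is in your strains, and if neither set does, look at the protocol. If matched strains and conditions still overlap, try a filter trap for aggregate amount, and accept that the size effect may not be robust.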